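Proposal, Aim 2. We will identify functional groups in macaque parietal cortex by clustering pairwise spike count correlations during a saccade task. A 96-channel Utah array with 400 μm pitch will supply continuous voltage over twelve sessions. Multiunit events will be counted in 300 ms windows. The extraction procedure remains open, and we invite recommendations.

Review. This aim infers relationships from events registered together at adjacent sensors. Such inferences are vulnerable whenever one disturbance can register at several sites, because exposure to it then resembles membership of a group. Here, regional background voltage can outlast median subtraction and generate coincident crossings with unremarkable waveforms. Correlations would be inflated, and some clusters might simply map that background.

Please specify whitening across channels ahead of detection. ZCA suits the aim because its outputs remain associated with their electrodes. Whiten the filtered, median-subtracted signal provisionally, identify events beyond 3σ, and omit those times from a second covariance estimate of the original signal. Use this estimate for the final whitening, with −6σ as an initial threshold. Make clustering conditional on coincidences within ±0.5 ms being near chance, roughly the partner channel's rate multiplied by 1 ms.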